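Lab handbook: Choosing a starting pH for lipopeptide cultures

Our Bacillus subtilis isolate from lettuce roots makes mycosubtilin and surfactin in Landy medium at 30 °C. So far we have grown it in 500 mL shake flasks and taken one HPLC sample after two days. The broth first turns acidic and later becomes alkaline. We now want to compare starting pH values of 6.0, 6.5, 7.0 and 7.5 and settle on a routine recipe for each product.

1. **Buffer with 100 mM MOPS alone (20.9 g/L free acid).** Choosing by pKa would put MES in the acidic flasks, but 100 mM MES can cut lipopeptide titers severalfold, making low pH look falsely poor. A blend risks suppressing every culture. Accept the slightly greater drift with MOPS.

2. **Adjust the complete medium to each pH at 30 °C, then filter-sterilize it.** Buffer pH shifts with temperature. Keep pH 6.5, a promising start for mycosubtilin, and include an unbuffered control as a reference.

3. **Identify weakly buffered flasks.** Capacity is 2.303 × C × f × (1 − f), where C is buffer concentration and f = 1/(1 + 10^(pKa − pH)). With a pKa of 7.2, our four conditions, from pH 6.0 upward, provide about 13, 32, 55 and 51 mM per pH unit. Expect more acidification from 6.0. If that value must be held, use an automatically titrated reactor, which needs neither buffer.

4. **Test any other buffer against MOPS at the same starting pH.** If titers differ, run pH-controlled cultures with and without it to distinguish inhibition from drift.

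5. **Measure pH, biomass and both products about every 12 hours for at least 72 hours.** Continue while titers rise. A single two-day sample can miss most of the surfactin, while mycosubtilin can peak and decline in stationary phase.

6. **Choose pH and harvest time together.** Compare titer, product per gram of dry biomass per hour, and product ratio. Read the pH curves before crediting the starting value. Normal growth with less product than the unbuffered control should make you suspect the buffer.

The evidence on MES is narrow, and a contaminant could be responsible, so use step 4 to check our isolate. Blends, lower MES concentrations and MOPS at 6.0 or 7.5 remain unvalidated, and 6.5 is not a proven optimum.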